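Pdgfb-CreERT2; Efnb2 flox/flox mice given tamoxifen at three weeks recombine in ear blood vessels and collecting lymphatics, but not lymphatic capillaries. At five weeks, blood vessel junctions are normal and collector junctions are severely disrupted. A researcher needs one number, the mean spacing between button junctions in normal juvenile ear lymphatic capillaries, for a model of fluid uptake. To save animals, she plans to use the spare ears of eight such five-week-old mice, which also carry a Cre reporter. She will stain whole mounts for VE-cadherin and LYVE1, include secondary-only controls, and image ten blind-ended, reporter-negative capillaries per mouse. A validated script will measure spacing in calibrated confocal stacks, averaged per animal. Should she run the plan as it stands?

The model needs button spacing in normal juvenile capillaries, so the spare ears will serve only if their capillaries are unaffected by the deletion. Unaffected capillaries would be blind-ended, LYVE1-positive and reporter-negative, and would give consistent measurements. The issue is whether altered capillaries could pass the same checks.

The measurement itself is well protected. Secondary-only controls address background, calibration and a validated script address scale and scoring, and averaging per animal avoids treating eighty capillaries as independent. The recombination pattern and reporter make direct loss of Efnb2 in the sampled cells unlikely, while normal blood vessel junctions argue against flooding from vascular leak.

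However, these capillaries drain into collectors whose junctions are severely disrupted. Leaky collectors can return lymph to the tissue and impair drainage, changing pressure and flow in the capillaries upstream. Capillary junctions remodel between continuous zippers and discontinuous buttons, and their maturation responds to lymph flow and inflammation. The capillaries may therefore have spent up to two weeks of juvenile growth under abnormal conditions, without ever recombining.

Such vessels would still be blind-ended and reporter-negative. Because all eight mice share the collector defect, they could also agree closely on a shifted value. The spacing may prove normal, but the plan contains no normal animal to show that, and any bias would pass directly into the uptake model.

She should therefore not run the plan on these ears. She should apply the same staining and analysis to five-week-old mice with intact collectors, such as Cre-negative littermates or wild-type mice of the same background. Taking spare ears from animals already scheduled for collection would preserve the saving she intended.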